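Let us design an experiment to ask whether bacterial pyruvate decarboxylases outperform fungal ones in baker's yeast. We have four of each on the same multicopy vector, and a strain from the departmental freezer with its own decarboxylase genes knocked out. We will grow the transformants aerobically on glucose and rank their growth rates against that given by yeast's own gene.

Begin by measuring how well the native gene rescues that strain relative to its wild-type parent. Include an empty vector and an enzyme you know is weak but functional, and replicate all four in the medium you will use.

Why bother? In an inherited deletion host, native rescue can stall at roughly a third of wild-type speed, and enzymes about thirty times apart in activity all end up there. You would declare bacteria and fungi tied when the host had set the rate. The explanation is probably some unidentified defect in the strain.

Now read your controls. Native rescue at most of the parental rate, say seven tenths, and well above the weak enzyme means you keep the host. Partial success means you confirm the order by assay. A tie means you turn to activities in cell extracts, which show what growth conceals. If rescue is far below wild type and you need growth as the readout, delete the genes afresh with Cas9 in a healthy parent and rerun the controls.

Whichever route you take, measure activity and product before you name a winner.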